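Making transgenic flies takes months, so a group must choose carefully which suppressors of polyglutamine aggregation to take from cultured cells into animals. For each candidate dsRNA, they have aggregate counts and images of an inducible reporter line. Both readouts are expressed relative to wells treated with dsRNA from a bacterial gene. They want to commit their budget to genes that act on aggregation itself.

The choice depends on how much expression each knockdown really removes. Call the neutral reporter signal N. A candidate causing a fractional loss L gives N(1 − L). The bacterial dsRNA is also diced into short guides, and one may silence a host gene that supports expression, so write its signal as cN. The recorded ratio is

R = (1 − L)/c, which gives L = 1 − cR.

Accepting R ≥ 1 − t therefore admits losses up to 1 − c(1 − t). If c were 0.75, an apparently perfect candidate would have lost a quarter of its expression. Replicating R cannot separate L from c, so the essential work is measuring c.

1. Search both control strands against the fly transcriptome for 19-nucleotide matches. Choose a second, unrelated control, preferably with none.

2. Plate both controls beside untreated cells, with identical induction. Existing wells without dsRNA can supply a first estimate.

3. Calculate each control's ratio to untreated cells, with confidence intervals from independent experiments. Include per-cell intensity, since dimmed cells may still count as positive.

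4. If everything agrees well within tolerance, leave the ratios alone. If both controls drop equally, suspect a general dsRNA effect and keep dose-matched controls. If just one drops, replace it.

5. If the original was biased, use cR provisionally. Remeasure retained candidates against a validated control in both lines, because the off-target could also affect aggregation.

6. Titrate the inducer to find the smallest expression loss that changes aggregation, and set t below it.

7. Confirm candidates with non-overlapping dsRNAs and rank them by remaining expression change. Make flies for the best of those that pass against either clean control.

The algebra is exact, but the experimental support is one qualitative report that gives no typical c. Until you measure it, describe candidates only as indistinguishable from a control of untested neutrality.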